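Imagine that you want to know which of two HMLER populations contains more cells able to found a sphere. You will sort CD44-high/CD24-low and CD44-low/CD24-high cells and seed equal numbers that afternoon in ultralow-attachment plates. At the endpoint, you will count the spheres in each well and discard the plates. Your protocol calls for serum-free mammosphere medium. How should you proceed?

Some of you will remember a warning about this medium. It applies when sorted HMLER fractions are expanded attached to plastic. Within two weeks, epithelial cells turn up in the stem-like culture and the non-stem culture dies. For that job you would begin with complete medium containing 10% serum, which keeps both phenotypes for about a month. You would also compare viability, markers and morphology in each medium yourself, because not every lab gets the same result.

Now look at today's plates. They are ultralow-attachment, and the cells go in on the day of the sort. There is no expansion during which the populations could change before the test begins, and nobody needs them afterwards. You are asking which cells can survive and divide in suspension under these conditions. If the non-stem cells fail, that is part of your answer. Swapping in a serum medium to rescue them would change what you measure.

So run the ordinary assay. First, sort both fractions to high purity, using parental cells to set the gates, and reanalyse a little of each. Second, count viable cells, so that damage from sorting isn't mistaken for poor sphere formation. Third, make single-cell suspensions in mammosphere medium and seed equal viable numbers in replicate wells, at your protocol's low density, since clumps can pass for spheres. Fourth, incubate both fractions for the same period, disturbing them as little as possible. Fifth, count spheres using a size criterion fixed beforehand. Finally, divide the spheres by the viable cells seeded and multiply by one hundred. That gives percentage sphere-forming efficiency, which you compare between fractions across independent sorts.

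Keep the wells with no spheres in your data, because those zeros are results. For this experiment, use mammosphere medium exactly as planned.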